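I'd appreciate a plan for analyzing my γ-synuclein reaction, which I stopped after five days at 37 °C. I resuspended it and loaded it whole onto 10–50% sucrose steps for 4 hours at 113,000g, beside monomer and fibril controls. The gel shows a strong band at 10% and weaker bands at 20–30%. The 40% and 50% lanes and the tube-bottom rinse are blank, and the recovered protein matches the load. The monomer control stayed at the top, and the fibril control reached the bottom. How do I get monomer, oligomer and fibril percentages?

You can calculate them directly from the gradient you have.

A whole-reaction gradient becomes ambiguous when protein reaches the dense layers, because fibrils and dense oligomers can both end up there. In that case, you would pellet the fibrils in plain buffer at 100,000g for 30 minutes and run the supernatant on the gradient. Your dense layers and tube bottom are empty, and the load is accounted for, so there is nothing for that extra spin to resolve. Your fibril control also shows where fibrils would have appeared.

1. Measure the synuclein band in each lane by densitometry and subtract the local background. Make sure the strong top band is within the stain's linear range, and rerun a dilution if it is saturated.
2. Convert each intensity to an amount for the whole fraction. Multiply by the fraction volume divided by the volume loaded on the gel, and allow for any dilution.
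3. Use the monomer control to mark the monomer zone. Add up your sample's protein in those fractions and call it M.
4. Add up the protein below that zone, which here means the 20–30% layers, and call it O.
5. Calculate monomer as 100 × M/(M + O) percent and oligomer as 100 × O/(M + O) percent.
6. Report fibrils as not detected, and give your recovery alongside the percentages. A dilution series of monomer on the same gel will let you state a detection limit.

Describe the deeper material as light oligomers, defined by where they sediment. Very small assemblies, or ones that fall apart during the run, may be included in your monomer figure.

If you later incubate for longer or change variants, look at the bottom lanes again before using the same calculation. For this sample, no further centrifugation is needed.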